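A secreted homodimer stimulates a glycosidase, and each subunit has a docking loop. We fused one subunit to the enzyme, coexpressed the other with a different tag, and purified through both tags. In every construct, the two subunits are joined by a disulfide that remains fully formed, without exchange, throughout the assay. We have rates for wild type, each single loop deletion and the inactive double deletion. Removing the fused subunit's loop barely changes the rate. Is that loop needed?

A measured rate sums contributions from every species present. When deleting a partner contact releases the unfused subunit, that subunit can form wild-type dimers, which may add activity and hide the defect. Here the disulfide prevents release, so each rate belongs to the intended complex, and direct comparison is valid.

Write the mutant rate as baseline plus a fraction f of the loop-dependent activity:

mutant = double deletion + f × (wild type − double deletion).

Rearranging gives f = (mutant − double deletion)/(wild type − double deletion). Since f is near one, the fused subunit's loop is dispensable when the other remains.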